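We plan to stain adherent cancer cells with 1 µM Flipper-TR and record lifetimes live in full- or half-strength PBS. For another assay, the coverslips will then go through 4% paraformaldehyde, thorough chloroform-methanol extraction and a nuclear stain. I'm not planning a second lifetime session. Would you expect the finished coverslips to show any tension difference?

Best answer: Writing off processed material is often premature, because the small feature being detected may remain after much else is destroyed. Indeed, Flipper-TR differences can survive paraformaldehyde alone when cells are stained alive and fixed while swollen, so dismissing such samples loses usable data.

That requires the feature to be physically there. This probe reports the packing of the lipid bilayer around it, and your chloroform-methanol step dissolves that bilayer away. Any leftover fluorescence would come from dye in some other environment.

Expect no interpretable tension difference, and skip the second session as planned. Take your measurements live, while the cells in half-strength PBS are still swollen, and compare them with the live isotonic group.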